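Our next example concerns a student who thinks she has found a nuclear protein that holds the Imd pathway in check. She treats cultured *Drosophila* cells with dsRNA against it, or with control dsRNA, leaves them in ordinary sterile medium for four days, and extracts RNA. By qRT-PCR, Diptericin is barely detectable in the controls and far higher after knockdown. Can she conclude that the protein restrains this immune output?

Recall when Diptericin lets us down. Six hours after a heavy *Providencia rettgeri* infection, it can look identical in normal flies and flies missing an inhibitor, perhaps because it is already fully induced. There we would turn to *Attacin D*. We would also ask whether the stimulus brings in Toll, since shared input can hide a repressor of Relish-only transcription. Labs have had mixed results on this, so you would check your readout with a *pirk* mutant.

Now, what did her cells receive? They got dsRNA and medium. Nothing was added to trigger either pathway, and her control values show that Diptericin has plenty of room to rise. It is a good readout here, and she should analyze it as usual.

She subtracts the reference gene's Ct from the Diptericin Ct, subtracts the mean of that difference in control cells, and reports 2^(−ΔΔCt) across independent cultures. She verifies the knockdown and repeats it with a second dsRNA. If those agree, then yes, the protein helps keep this Imd target quiet in resting cells.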